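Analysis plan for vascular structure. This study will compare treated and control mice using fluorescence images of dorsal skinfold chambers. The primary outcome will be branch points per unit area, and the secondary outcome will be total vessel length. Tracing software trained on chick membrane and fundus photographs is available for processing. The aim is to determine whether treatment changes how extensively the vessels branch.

Branch points will be counted manually. In untreated C57BL/6J chambers, IKOSA CAM v3.2.0 without extra training gives up to about ten times the manual count, despite similar lengths and nearly correct overlays, so comparable software and treated vessels require checking. Meshes traced within thick vessels and repeated junctions are the likely cause, with counting conventions possibly contributing. Vessel widening could therefore be mistaken for branching.

Vessel eligibility, including capillaries, will be fixed in advance. Because raters differ systematically, one person will trace all images, skeletonize the tracings and count junctions, at about twelve minutes per image. This procedure is practical, though not proven more accurate.

Software output will be compared with tracings of identical regions from every group, including the densest images, separately for length and branches. Overlays will be reviewed from the widest vessels downward, recording junctions inside lumens, duplicates, artifacts and misses. No correction factor will be applied.

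Automated length will be accepted once it agrees with the tracings, and the conclusion about branching will rest on the manual counts.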